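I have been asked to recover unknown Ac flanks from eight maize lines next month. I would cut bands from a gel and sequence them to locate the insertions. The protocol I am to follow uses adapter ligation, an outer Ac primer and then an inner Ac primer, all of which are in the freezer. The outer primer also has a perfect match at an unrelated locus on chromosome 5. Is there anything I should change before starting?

Nesting is normally wasted effort for maize Ac, since linear amplification, brief priming by a palindrome-anchored degenerate walker and reamplification from a common tail give true junctions. But my outer primer matches a second locus. Restricting the walker's chances to bind cannot exclude products that the specific primer itself starts there. An inner primer asks for a second stretch of Ac sequence, so it has a real job here. I could try redesigning the outer one, but the nested set is already on hand. I will follow the nested protocol.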